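A protein fresh from reticulocyte lysate may already carry phosphates, added by enzymes in the mixture that made it. In a subsequent degradation assay, these can hasten its conversion to a protected form. Degradation still occurs, but reads low. A preparation step can thus make unrequested modifications while leaving an assay apparently healthy.

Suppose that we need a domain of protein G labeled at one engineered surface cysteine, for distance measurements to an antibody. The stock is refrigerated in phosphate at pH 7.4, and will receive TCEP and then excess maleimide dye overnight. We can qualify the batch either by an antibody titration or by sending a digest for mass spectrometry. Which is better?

The dye bath, like the lysate, can do additional chemistry: maleimides slowly modify lysines. Mislabeled protein could titrate convincingly yet give wrong distances, so choose the digest. Unlike phosphates, these adducts cannot simply be removed enzymatically, so prevent them too.

1. Check reduction on a nonreducing gel. Engineered cysteines in cytochrome b5 can form TCEP-resistant dimers, and this domain might do likewise.
2. If dimer persists, try 10 mM DTT for 30 minutes and check again.
3. Desalt thoroughly, then label immediately with fivefold dye for two hours instead of overnight.
4. Map the peptides by tandem mass spectrometry, rejecting batches with dye on lysines or the amino terminus.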